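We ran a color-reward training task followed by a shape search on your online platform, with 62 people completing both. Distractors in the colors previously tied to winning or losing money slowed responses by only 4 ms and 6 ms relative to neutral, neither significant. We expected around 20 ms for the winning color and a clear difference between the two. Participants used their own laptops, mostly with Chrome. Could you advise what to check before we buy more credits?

My best guess is weak learning, with noise masking a small effect. Laptop timing delays largely cancel between conditions. Check these in your existing data first:

1. Did training responses favor the winning color, and could people report the pairings? If not, use larger bonuses, clearer feedback and a comprehension quiz.
2. Was capture present early in the test? It can fade without rewards, so consider refresher blocks.
3. Does the confidence interval include 20 ms after your planned exclusions? If so, you need more trials or participants.
4. Did each person's color assignment carry over between tasks? Accidental rerandomization would erase the effect.

If correct responses reduced the loss, attending paid for both colors, so they may capture similarly. To try separating them, put the loss on most correct responses to that color, score all misses as zero and equate correct counts across colors.

That won't fix weak reward capture, so plan around winning versus neutral, powered for about 10 ms. Pilot with 15 to 20 people, night filters off, to confirm learning before buying a full batch.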